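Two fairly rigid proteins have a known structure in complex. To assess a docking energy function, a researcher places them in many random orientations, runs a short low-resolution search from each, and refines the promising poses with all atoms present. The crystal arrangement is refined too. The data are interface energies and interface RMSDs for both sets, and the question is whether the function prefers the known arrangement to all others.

Refinement captures a pose only within about 3–4 Å interface RMSD of a funnel. Let p be the chance that one short search delivers such a pose. After N independent starts, the chance of missing that funnel is (1 − p)^N, or roughly exp(−Np). If p were one in a million, 100,000 starts would miss it nine times in ten. The native is never missed, because it is supplied. The comparison therefore flatters faulty functions. Polishing adds no distant basins, and agreement between halves says nothing about basins absent from both.

The search itself must change. In replica exchange, hot replicas unbind and travel, cold ones settle, and swaps connect them. Run four independent low-resolution, rigid-body simulations of five million steps, at three temperatures giving about 25% swap acceptance. Drop the hottest level and interchain scores above +10. Refine all other poses and the native identically.

A clearly deeper rival means failure. Pass only if the runs converge with the native clearly lowest, and do so provisionally, since low-resolution scoring can bypass all-atom minima.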